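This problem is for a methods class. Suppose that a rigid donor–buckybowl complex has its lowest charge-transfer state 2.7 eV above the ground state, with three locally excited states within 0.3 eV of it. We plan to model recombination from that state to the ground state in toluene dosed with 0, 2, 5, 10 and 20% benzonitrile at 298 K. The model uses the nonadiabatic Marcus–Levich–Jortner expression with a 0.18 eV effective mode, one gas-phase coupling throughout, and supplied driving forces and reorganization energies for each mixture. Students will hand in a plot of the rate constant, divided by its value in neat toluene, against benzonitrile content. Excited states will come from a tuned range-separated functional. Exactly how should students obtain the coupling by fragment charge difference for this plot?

The first thing to settle is where the coupling ends up in the plotted quantity. The Marcus–Levich–Jortner rate is k = (2π/ħ)|V|²F, where F is the Franck–Condon weighted density of states. F depends on the driving force, reorganization energies, effective mode and temperature, but not on V.

With one gas-phase coupling throughout, the value plotted at benzonitrile content x is k(x)/k(0) = |V|²F(x)/[|V|²F(0)] = F(x)/F(0). The coupling cancels exactly.

The three nearby locally excited states might seem to spoil this. They could mix with the charge-transfer state and make a two-state fragment charge difference calculation unreliable, so an absolute rate could require a multistate treatment, though results differ between groups on whether this matters for couplings to the ground state. However, that would only replace one constant with another, which also cancels. The same holds for the fragment definitions, population scheme and functional tuning. Nor can those choices enter through the energetics, because the driving forces and reorganization energies are supplied.

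Benzonitrile could lower the charge-transfer state and alter its mixing, making the real coupling solvent dependent. That is a possible limitation when comparing with experiment, but the stated model excludes it, and no refinement of a single gas-phase value would capture it. Likewise, a very large coupling could undermine the nonadiabatic limit, but that expression is prescribed. An exactly zero coupling would leave the ratio undefined, but modelling recombination by this route presupposes a nonzero one.

What remains is F. For each mixture, it is (4πλₛkT)^(−1/2) times the sum over n of [exp(−S)Sⁿ/n!] exp[−(ΔG + λₛ + nħω)²/(4λₛkT)]. Here λₛ is the solvent reorganization energy, kT is the thermal energy at 298 K, ħω is 0.18 eV, S is the internal reorganization energy divided by ħω, and ΔG is negative for recombination. The λₛ prefactor varies between mixtures and stays in the ratio.

Students therefore should not calculate a fragment charge difference coupling for this plot. They should show the cancellation, sum F to convergence for each mixture, and plot F(x)/F(0). Within the stated model, it is certain that every nonzero coupling gives the same curve.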